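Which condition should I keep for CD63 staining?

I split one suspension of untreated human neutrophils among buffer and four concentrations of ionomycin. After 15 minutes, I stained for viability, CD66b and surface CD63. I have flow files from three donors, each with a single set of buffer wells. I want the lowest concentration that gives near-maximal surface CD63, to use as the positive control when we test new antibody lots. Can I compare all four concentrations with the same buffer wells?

Yes, your shared control is appropriate, and the files you have can answer the question.

That comparison causes trouble when people use it to rank drugs or gene deletions by how well they block primary granule release. CD63 also travels on other vesicles, so with some pathways blocked, about half the stimulated signal can remain even though myeloperoxidase release has stopped. Disrupting kinase signaling can also lower resting CD63. Such experiments need a measurement of released cargo and unstimulated wells for every treatment.

Your wells all came from one untreated suspension, so they really do share a resting level. And because you are choosing a staining control, surface CD63 is itself the quantity you need, whichever vesicles delivered it. You can analyze the data in the usual way.

1. Gate on single, live, CD66b-positive cells, using the same gates for all samples from a donor.
2. Drop any concentration that clearly reduces viability, since dying cells make an unreliable staining control.
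3. Record median CD63 intensity and percent positive for each remaining well, and average the replicate wells.
4. Within each donor, calculate the response as stimulated intensity minus buffer intensity.
5. Divide each response by that donor's largest response, then average those fractions across donors.
6. Choose the lowest concentration that reaches the plateau and separates cleanly from buffer in every donor. Treat differences smaller than the variation between repeats as ties.

If the signal is still climbing at your highest concentration, extend the range while watching viability. Otherwise, write the chosen concentration and the 15-minute incubation into your protocol, and test old and new antibody lots side by side on the same cells. This purpose calls for no supernatant assay or additional baselines.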